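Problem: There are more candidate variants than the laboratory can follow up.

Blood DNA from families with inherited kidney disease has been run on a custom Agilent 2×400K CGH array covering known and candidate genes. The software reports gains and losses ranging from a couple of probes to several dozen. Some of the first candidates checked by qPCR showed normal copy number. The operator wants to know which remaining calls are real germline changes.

Likely cause: Long, slight baseline shifts are being called alongside real variants. Because the ADM-2 score follows |mean log2 ratio| × √(number of probes) / noise, these shifts can outrank real events covering two to five probes.

What to avoid: Do not raise the threshold from 6 to 8. Expect that to sacrifice about half the true calls while leaving some artifacts. Fuzzy Zero and a three-probe minimum also remove real variants.

Remedy: Keep detection sensitive and let step 4 do the main cleaning.

1. Repeat hybridizations whose derivative log ratio spread is 0.3 or worse. Aim for no more than 0.2, above which reproducibility drops.
2. Reanalyse with ADM-2 at threshold 6. Select GC correction and centralization, and deselect Fuzzy Zero.
3. List intervals containing at least two probes whose absolute mean log2 ratio exceeds 0.3.
4. Count each interval's probes at or above +0.5 for a gain, or at or below −0.8 for a loss. Reject it if fewer than a third qualify, or fewer than two in a three-probe interval. Shallow artifacts seldom come this close to the single-copy values of +0.58 and −1.
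5. Examine all profiles by eye, including targets with no call, where the software may have overlooked a variant. Mark candidates as likely, possible or unlikely in light of flanking probes and general scatter, and obtain a second reader's review.
6. Verify each reportable variant with an independent assay. Even persuasive calls can prove false, notably around centromeres.

Checking the fix: These values are approximate and lack broad validation. Compare settings by how many of your own confirmed and refuted calls survive. Include small positive controls, as large ones pass regardless, and soften step 4 if real variants show compressed ratios. Replicate several samples to gauge what single runs miss.

Exceptions: Do not apply these amplitude filters to tumour or mosaic material, in which real changes are themselves shallow.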